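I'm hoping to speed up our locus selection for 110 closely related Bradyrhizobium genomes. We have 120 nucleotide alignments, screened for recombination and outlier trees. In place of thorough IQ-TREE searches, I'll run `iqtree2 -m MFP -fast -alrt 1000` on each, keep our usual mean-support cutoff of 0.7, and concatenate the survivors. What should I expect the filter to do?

Keeping an old threshold with a quicker method is worth a pause, because a shortcut that scores more generously lets weak candidates through. That happens when people move to FastTree: its SH-like supports run so far above IQ-TREE's that 0.7 can pass nearly every locus, probably owing to its fixed model.

Your command, however, keeps IQ-TREE, model selection and SH-aLRT. Only the tree search is shortened, and this is the very setup for which 0.7 to 0.75 is a reasonable starting point.

Expect the filter to go on removing poorly supported loci. Losing around half would be unsurprising among close relatives, though the fraction depends on your genes. Run one locus per core, average the internal supports with zeros included, divide by 100, and apply 0.7 as planned.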